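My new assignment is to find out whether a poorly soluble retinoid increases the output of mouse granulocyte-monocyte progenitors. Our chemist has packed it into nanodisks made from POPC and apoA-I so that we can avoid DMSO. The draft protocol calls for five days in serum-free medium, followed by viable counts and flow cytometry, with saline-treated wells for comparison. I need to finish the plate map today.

Above all, I need retinoid-free disks at matching lipid and apoA-I doses, fed on the same schedule. Empty disks can boost total and absolute LSK counts in sorted mouse Lin− Sca-1+ c-Kit+ cultures without detectably stabilizing β-catenin, so saline alone could flatter our compound. HDL's suppression in vivo or with LDL is no guide here. The evidence is thin, and my cells, lipid and medium differ, so I'll leave the direction open. Using absolute counts from each independent experiment, I'll divide empty by saline for the carrier and loaded by empty for the retinoid.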